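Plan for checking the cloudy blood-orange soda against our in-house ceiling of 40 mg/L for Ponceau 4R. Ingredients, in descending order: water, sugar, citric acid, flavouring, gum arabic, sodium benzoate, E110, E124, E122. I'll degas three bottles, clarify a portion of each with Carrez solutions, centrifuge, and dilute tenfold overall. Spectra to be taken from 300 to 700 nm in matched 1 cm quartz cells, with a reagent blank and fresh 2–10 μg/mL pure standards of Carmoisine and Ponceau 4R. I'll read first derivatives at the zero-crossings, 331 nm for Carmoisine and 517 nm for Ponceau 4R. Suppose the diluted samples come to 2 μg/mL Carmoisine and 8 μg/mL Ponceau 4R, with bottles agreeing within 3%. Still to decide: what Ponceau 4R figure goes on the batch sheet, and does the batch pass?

No Ponceau 4R figure goes on the sheet yet, and the batch is held for retesting. The arithmetic gives 80 mg/L, twice the ceiling, but that is probably a large overestimate.

The cause is E110, Sunset Yellow, which largely stays in solution with the red dyes after clarification. Its place on the ingredient list means there is at least as much of it as Ponceau 4R. It peaks near 482 nm and falls steeply through 517 nm, where Ponceau 4R is only just past its own maximum and slopes gently. Both derivatives are negative, and the zero-crossing removes only Carmoisine, so Sunset Yellow is counted as Ponceau 4R. It could easily supply more than half the signal, in which case the batch would really comply. The reagent blank contains no E110, and agreement within 3% shows only repeatability. The Carmoisine reading at 331 nm is also suspect.

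Measure Ponceau 4R by HPLC, or fit the visible spectra using standards of all three dyes, and compare that result with 40 mg/L.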